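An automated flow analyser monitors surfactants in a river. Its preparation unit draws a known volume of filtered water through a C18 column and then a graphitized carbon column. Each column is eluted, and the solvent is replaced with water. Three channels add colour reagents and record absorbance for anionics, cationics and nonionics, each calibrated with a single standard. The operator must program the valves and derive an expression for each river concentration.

Most people would first route both eluates into one cup. That assumes each channel obeys A = A_blank + mC, with slope m, whatever else is present. However, anionics depress the cationic response and cationics raise the nonionic response, so mixing breaks the calibration.

C18 favours anionics and carbon favours cationics, so unmixed extracts obey it more closely. Send each through all three channels, because the sorting is partial. Extract i, of volume Vᵢ, gives Cᵢ = (Aᵢ − A_blank,i)/m and contains the amount CᵢVᵢ. Amounts are additive, so each class's recovered concentration is (C₁V₁ + C₂V₂)/V_sample.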